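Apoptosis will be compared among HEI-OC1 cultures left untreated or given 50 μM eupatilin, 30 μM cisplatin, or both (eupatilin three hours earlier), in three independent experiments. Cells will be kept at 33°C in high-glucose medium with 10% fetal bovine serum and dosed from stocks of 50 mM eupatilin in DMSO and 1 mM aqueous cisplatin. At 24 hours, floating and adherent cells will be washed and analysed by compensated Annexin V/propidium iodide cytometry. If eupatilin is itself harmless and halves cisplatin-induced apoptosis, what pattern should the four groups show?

Starting from the stocks, I get 0.1% DMSO with eupatilin and 3% water with cisplatin. That much DMSO is usually well tolerated, and the water lowers osmolality by only about 10 mOsm/kg, so neither should appreciably shift apoptosis.

Could cisplatin become something else before reaching the cells? DMSO binds platinum, which could mimic protection in the combined group. But that is chiefly a problem for stocks made in neat DMSO. This stock is aqueous and meets DMSO diluted a thousandfold, about 14 mM, amid abundant chloride and competing sulfur ligands. I would expect a minor loss, well short of halving the response.

Following the dying cells, I see that floaters are collected, so detachment won't hide them. Washing loses some fragments, and some apoptotic cells become permeable to propidium iodide, so I would count both Annexin-positive quadrants.

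I expect untreated and eupatilin-only cultures to be similarly low, cisplatin alone to be highest, and the combination to sit halfway between baseline and cisplatin. For illustration, if both controls show 5% and cisplatin gives 35%, the combination should give about 20%, since only the induced excess is halved. Viable fractions should show the reverse pattern.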